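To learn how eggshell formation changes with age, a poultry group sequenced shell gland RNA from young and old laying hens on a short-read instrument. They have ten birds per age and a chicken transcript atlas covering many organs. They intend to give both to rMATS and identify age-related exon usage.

Reads come from expressed transcripts, but rMATS templates come from the atlas. An isoform absent from shell gland can share junctions with expressed ones, and probably borrows their changing counts. Extra isoforms can thus add many significant events, some real and some nonexistent. Since P measures only count changes, strict cutoffs leave some false structures.

Existence therefore needs its own test. Match each whole path to shell gland long reads, or require split reads at each defining junction individually, pooling both ages. This check is unvalidated, so confirm important events by RT-PCR.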